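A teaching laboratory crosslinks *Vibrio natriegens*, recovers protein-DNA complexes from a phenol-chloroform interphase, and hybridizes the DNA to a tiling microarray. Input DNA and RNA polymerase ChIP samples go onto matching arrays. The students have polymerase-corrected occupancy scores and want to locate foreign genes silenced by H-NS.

**What should they do first?** They should call sustained domains of both signs, negating the scores and recomputing thresholds for the second pass.

**Why are bright probes insufficient?** Silencer-bound DNA can be depleted during extraction, whatever the readout. In *Vibrio cholerae*, AT-rich foreign regions overlapping H-NS often score negative, while positive domains are GC-richer and favor metabolic genes.

**Which troughs count?** Keep transcriptionally quiet ones already depleted against input before polymerase subtraction, which can itself create troughs. They remain candidates until binding or deletion data support them.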